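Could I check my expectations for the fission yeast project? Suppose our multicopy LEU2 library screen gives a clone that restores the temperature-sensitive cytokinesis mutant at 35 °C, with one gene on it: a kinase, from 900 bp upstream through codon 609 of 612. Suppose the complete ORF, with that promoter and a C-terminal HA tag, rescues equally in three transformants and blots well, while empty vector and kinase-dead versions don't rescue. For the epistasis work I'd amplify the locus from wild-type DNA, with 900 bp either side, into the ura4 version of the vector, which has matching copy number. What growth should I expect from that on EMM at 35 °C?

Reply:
The new construct changes the marker, the source of the DNA and the gene's 3′ end. The marker concerns me little. Budding yeast LEU2 complements weakly and can select for extra copies, but you have matched copy number, and EMM will maintain selection provided the host is ura4-deficient and gets leucine if needed. A mutation peculiar to the library clone is also an unlikely explanation, assuming your tagged ORF was made independently. Three agreeing transformants and the two negative controls argue well against reversion.

The downstream 900 bp deserves more thought, because neither rescuing construct, as described, has the native 3′ UTR. An ordinary UTR might shift expression two- or threefold, which a plasmid present at roughly ten or more copies, varying widely between cells, would usually absorb. A strong decay element, such as those silencing meiotic transcripts during vegetative growth, could cancel the whole dosage gain, but relatively few genes carry one.

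Then there is the protein's tail. Three residues are only half a percent of its length, yet a prenylation or peroxisomal targeting signal is just three or four residues long and must sit at the very end. Truncation and HA tagging would both disable it, so their agreement cannot show that the natural protein behaves likewise. Both could be rescuing by freeing active kinase from its usual location. A library breakpoint so close to the stop codon raises my suspicion somewhat, although one clone can easily be coincidence, and most kinases have no such signal.

I would expect growth at 35 °C comparable to the original clone and clearly above empty vector, with odds of about three to one. The remaining risk is weak or absent rescue because you have restored the native end. Read the last four codons now, since a CaaX or SKL-like ending would make me doubt that forecast, and spot the new plasmid beside the tagged one before building the epistasis strains around it.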